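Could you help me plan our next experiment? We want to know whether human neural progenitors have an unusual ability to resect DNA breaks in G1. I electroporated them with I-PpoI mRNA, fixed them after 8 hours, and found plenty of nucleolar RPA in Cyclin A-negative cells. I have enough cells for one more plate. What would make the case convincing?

RPA accumulates while the nuclease remains available to recut rDNA, possibly making breaks persistent. Even ordinary epithelial cells show G1 signal from around 4 hours, so your image cannot establish anything unusual.

Divide that plate among 0, 1, 2, 4 and 6 hours. Compare RPA-positive fractions among damaged cells as soon as both Cyclin A groups show comparable γH2AX and S/G2 RPA clears the inactive-nuclease background. That may be 1–2 hours, though progenitors could differ. G1 signal then would support your idea. Report signal arising only later as a separate, delayed response.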